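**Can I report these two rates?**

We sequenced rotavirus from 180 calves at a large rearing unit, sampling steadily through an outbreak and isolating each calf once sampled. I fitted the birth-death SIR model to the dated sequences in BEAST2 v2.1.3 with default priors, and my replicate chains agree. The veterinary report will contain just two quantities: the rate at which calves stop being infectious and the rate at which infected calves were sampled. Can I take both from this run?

**Best answer**

Yes, you can. Discard the burn-in, confirm that effective sample sizes are adequate, combine the chains, and give each rate's posterior median and 95% credible interval, with time units.

This setup needs more care when the goal is population size N or per-pair transmission rate β. With that version's default priors, N can come out about five times too high and β about ten times too low, even when chains agree. Someone reporting those should cross-check them using approximate Bayesian computation (ABC) with a tree-shape kernel, which matches simulated trees to the observed one.

Your report contains only removal and sampling rates. BEAST2 tends to estimate those well, and ABC is less accurate for them, so a second pipeline would add work without improving your answer.

State the assumptions: calves mix evenly, sampling occurs at a constant rate, sampled calves stop transmitting, and branching times match transmissions. Evidence on these methods is limited and varies between labs, so check that your settings recover both rates from a few simulated alignments resembling yours.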